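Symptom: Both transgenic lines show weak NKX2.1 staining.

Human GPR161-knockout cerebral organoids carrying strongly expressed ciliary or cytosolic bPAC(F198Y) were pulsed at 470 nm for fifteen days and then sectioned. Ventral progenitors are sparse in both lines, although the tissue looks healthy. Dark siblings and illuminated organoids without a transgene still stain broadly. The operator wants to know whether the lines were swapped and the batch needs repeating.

Keep the batch, because this pattern needs no mix-up to explain it. Sustained cAMP production can reverse the ventralisation caused by GPR161 loss even when the cyclase is cytosolic. Relabel that arm as a dorsalising treatment, measure each line against its own dark siblings, and use the lit parent as the light control. Evidence for this behaviour is still sparse, so check that continuous 500 nM forskolin also dorsalises your parent. To look for ciliary specificity, lower the light or expression and measure cAMP in both compartments at each setting.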